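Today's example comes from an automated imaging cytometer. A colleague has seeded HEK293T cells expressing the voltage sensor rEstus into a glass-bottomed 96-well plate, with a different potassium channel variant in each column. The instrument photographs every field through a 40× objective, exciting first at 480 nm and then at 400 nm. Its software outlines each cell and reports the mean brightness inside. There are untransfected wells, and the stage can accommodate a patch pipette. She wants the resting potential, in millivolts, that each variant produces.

Before she exports that table, ask which pixels went into it. At 480 nm you see a bright ring around a dark center, and you assume the center is empty. Yet at 400 nm it may contain bright spots. These are probably sensor in endosomes and Golgi, where acidity favors the chromophore form that absorbs violet light.

Those spots do not follow surface voltage, but they enlarge the denominator. Since rEstus dims on depolarization, the cell reads too positive. Near −50 mV, a tenth more 400 nm signal costs you roughly 10 mV.

Can her untransfected wells rescue this? No, because they hold no sensor. Can a whole-cell calibration? It absorbs only the average, and cells differ in how much they store inside.

So she must replace the filled outlines. Using frames taken after the first second of light, when photoswitching has settled, she draws a band on each 480 nm image, just as wide as the rim. To automate this, she can apply four 3×3 ridge filters, weighted −1, 2, −1 horizontally, vertically and along each diagonal, keep each pixel's maximum, and apply an Otsu threshold. She should check that mask against hand tracing before trusting its numbers.

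Next she lays the band over the 400 nm image and deletes stretches that touch spots or localize poorly. From those same pixels in both channels, she computes R = (mean F480 − background480)/(mean F400 − background400), taking particular care with the weak 400 nm channel's background.

She measures voltage-clamped cells with identical optics, buffered pH and selection, and fits R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Then V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], which is unreliable near either plateau.

The evidence for this region choice is qualitative, so she tests it. Individual calibration curves should nearly coincide, and 1 µM gramicidin should gather cells near 0 mV. If including more interior lowers R, she narrows the band.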